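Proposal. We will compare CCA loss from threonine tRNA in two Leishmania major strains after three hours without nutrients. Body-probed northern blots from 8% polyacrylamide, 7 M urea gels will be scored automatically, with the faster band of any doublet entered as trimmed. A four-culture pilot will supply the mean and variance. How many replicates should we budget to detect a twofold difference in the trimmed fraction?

Review. The calculation inherits a rule that turns the order of two similar molecules into their identities. Such rules are fragile when the length difference is tiny, since structure retained in the gel may have the larger effect.

If the order is reversed here, the software will record the intact fraction. A true doubling from 10% to 20% would be entered as a fall from 90% to 80%. The pilot would supply the wrong baseline for a twofold change, and the strains would be ranked backwards.

There is reason to check. In starved Trypanosoma brucei, on the same gel, CCA-less threonine tRNA runs above the intact form despite being three nucleotides shorter, possibly owing to folding. That does not establish the direction in Leishmania, so the pilot must identify its bands by their 3′ ends. Deacylate RNA from each strain and ligate an adapter on a splint that demands complete CCA. Whichever band shifts should be the intact one. Require agreement with tail counts from sequencing and with a fed, starved and refed series. Then set the scoring rule, and calculate the replicate number from the correctly assigned pilot fractions.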